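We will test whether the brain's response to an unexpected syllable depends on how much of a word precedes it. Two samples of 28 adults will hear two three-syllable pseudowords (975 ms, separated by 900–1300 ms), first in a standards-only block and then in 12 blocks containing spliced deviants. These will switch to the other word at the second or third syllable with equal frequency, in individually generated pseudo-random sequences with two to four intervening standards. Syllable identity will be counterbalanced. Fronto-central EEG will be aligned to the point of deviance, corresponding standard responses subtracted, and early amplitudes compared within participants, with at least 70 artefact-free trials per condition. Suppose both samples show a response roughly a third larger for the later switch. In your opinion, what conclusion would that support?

Acoustic differences are an unlikely explanation, because syllable identity is counterbalanced and the corresponding standard response is subtracted at each position. Splicing would have to introduce a position-specific artefact large enough to add a third to the response, which is improbable with comparably made joins.

Expectancy deserves a closer look. Although the switches are equally frequent, passing the second syllable unchanged raises the chance of a switch at the third. With deviants on about a quarter of trials, the average conditional probability rises from 12.5% to roughly 14%, and further for listeners tracking the run of standards. More predictable deviants generally evoke smaller responses, so this would work against the observed difference.

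The third syllable is also the final one, so the amount of preceding context goes together with elapsed time and proximity to the word's end. Subtraction removes ordinary offset responses, leaving this as a limit on the precise mechanism.

The replicated result would support the conclusion that the early mismatch response depends on position in the word, being larger after two matching syllables than after one. That fits a prediction that strengthens as context accumulates. Longer pseudowords would be needed to show a graded increase and separate it from a final-syllable effect.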